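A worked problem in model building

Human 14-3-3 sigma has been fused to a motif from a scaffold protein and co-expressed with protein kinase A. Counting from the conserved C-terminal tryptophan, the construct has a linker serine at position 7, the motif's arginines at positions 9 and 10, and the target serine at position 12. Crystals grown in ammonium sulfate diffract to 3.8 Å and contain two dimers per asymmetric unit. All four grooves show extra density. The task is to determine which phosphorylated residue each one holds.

It is tempting to copy a known complex and label the pocket residue 12. At this resolution, however, side chains will scarcely expose an error in register or direction.

Begin by listing every serine and threonine in the tail, looking for arginines two or three positions away on either side. Both 7 and 12 qualify. The kinase can apparently phosphorylate a serine placed like 7, and its segment can bind backwards, putting a phosphate in the same pocket. This behavior rests on little evidence and its frequency is unknown, so 12 remains the first hypothesis.

Calculate maps before adding peptide. Given the crystallization solution, an isolated peak could be sulfate. Next, find the conserved tryptophan of every nearby subunit, including symmetry mates, because a tail often serves a neighboring dimer.

Measure from each tryptophan's alpha carbon to that of the bound residue. The maximum reach over n positions is roughly 3.5 × n Å, giving about 25 Å for residue 7 and 42 Å for residue 12. Ten positions suffice for normal binding, so the intended tether is long enough. A distance of 31 Å would exclude residue 7 of that subunit. A distance of 18 Å would exclude neither, since the longer tether could loop.

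The most telling step is to trace the connecting density, count its residues, and note which end of the groove it enters. A continuous path that reaches the phosphate in seven residues, with no room for twelve, points to the linker.

Build each feasible candidate in both directions and refine all models identically. Compare omit density, connectivity, geometry and bulky side chains separately for the four grooves, whose occupants may differ. Where nothing distinguishes the models, retain only the supported backbone and phosphate and report the assignment as ambiguous.

Finally, check phosphate number and location by mass spectrometry, remembering that phosphorylation at 12 does not prove binding. A stronger test is to replace serine 7 with alanine or glycine and look for changed density. Later constructs should use linkers free of serine and threonine.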